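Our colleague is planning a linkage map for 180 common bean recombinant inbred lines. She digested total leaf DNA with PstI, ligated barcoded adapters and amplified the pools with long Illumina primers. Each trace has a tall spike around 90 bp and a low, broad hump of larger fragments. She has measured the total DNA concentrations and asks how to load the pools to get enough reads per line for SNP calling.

Most people would first remove the spike as primer dimer and requantify, but cleanup cannot restore library yield lost to competition during PCR. In bean PstI libraries, this product probably comes from mitochondrial DNA, apparently through partial primer annealing. Before calculating loading, she should remake the pools. Wash ground leaf in buffer containing 0.5% Triton X-100, spin at 200 g for 10 minutes and extract the nuclear pellet. Amplify in two steps, denaturing at 95°C and annealing and extending at 72°C. Confirm that the spike shrinks, then gel-select 200 to 500 bp and quantify.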